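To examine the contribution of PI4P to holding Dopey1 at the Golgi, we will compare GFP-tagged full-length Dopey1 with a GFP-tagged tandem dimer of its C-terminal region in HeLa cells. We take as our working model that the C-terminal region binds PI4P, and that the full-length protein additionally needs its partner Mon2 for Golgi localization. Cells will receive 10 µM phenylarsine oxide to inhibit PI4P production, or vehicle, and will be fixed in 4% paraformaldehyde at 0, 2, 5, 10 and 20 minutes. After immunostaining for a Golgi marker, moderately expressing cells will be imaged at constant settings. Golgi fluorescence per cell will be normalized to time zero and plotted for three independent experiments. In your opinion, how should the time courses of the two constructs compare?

Phenylarsine oxide inhibits type III PI 4-kinases, and because phosphatases keep consuming PI4P, the Golgi pool falls within minutes. Proteins that depend on it then disperse as they exchange with the cytosol. In your model, the tandem dimer is held by PI4P alone, while full-length Dopey1 needs both PI4P and Mon2.

The drug also reacts with neighbouring thiols in other proteins, so it could conceivably disturb Mon2. To explain the result, however, that would have to occur as quickly as PI4P depletion, and nothing here suggests that it does. It would not explain loss of the Mon2-independent dimer, and it would only push the full-length protein in the direction already predicted. The Golgi marker will reveal any gross disruption of the organelle.

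Both constructs should therefore leave the Golgi on broadly similar timescales, with much of the decline in roughly the first 5 to 10 minutes, while vehicle curves stay flat. Mon2 contact may slow the full-length protein somewhat, but should not retain it. Parallel declines would support PI4P anchoring Dopey1 through its C-terminal region.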